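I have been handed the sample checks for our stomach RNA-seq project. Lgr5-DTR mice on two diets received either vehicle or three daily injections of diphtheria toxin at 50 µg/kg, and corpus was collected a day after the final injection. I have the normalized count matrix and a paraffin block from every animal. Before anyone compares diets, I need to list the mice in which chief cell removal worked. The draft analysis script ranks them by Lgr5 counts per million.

I should first ask what those counts represent. Bulk signal is roughly the number of expressing cells times the transcripts in each, whether it comes from a sequencer or a qPCR machine. The script assumes that only cell number changes.

But Lgr5 is a Wnt target. Killing chief cells raises Rspo3 in the stroma, which probably turns Lgr5 up in the remaining gland and isthmus, and three days of dosing leaves time for that. The increase can erase the whole drop. A mouse with hardly any chief cells could look just like a control, so relaxing the threshold will not help. An Lgr5 in situ probe would also light up the survivors.

My list therefore has to come from the blocks.

1. I will verify that each harvest was about 24 hours after the last dose. Markers begin returning by day three, and recovery can finish within a week.
2. I will run immunofluorescence for gastric intrinsic factor (GIF), adding GSII lectin and Ki67.
3. I will score GIF+ cells per vertically sectioned gland at matched corpus positions. GIF+GSII+ cells get their own column because they may be transitional or regenerating.
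4. For every mouse, I will compute 1 − (GIF+ cells per gland ÷ vehicle mean), using controls on the same diet.
5. I will pass animals with nearly no basal GIF+ cells, provided controls keep theirs. Lacking a validated cutoff, I will try 80–90% depletion on pilot sections and then fix the rule.
6. I will confirm missing chief cells by histology, since a lost marker does not prove death, and look for increased Ki67 nearby.

The matrix can back this up through lower Gif and higher Rspo3. Support for the Lgr5 compensation is thin and other labs' findings are mixed, so I will plot Lgr5 against my cell counts within each diet to see whether it happens here.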